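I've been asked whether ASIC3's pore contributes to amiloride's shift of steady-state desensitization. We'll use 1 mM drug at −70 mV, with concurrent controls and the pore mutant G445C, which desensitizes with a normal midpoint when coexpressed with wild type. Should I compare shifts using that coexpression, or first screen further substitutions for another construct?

I'd be reasoning from an effect that disappears in a mutant. That misleads when the alteration also damages the machinery producing the response, since all the loss gets blamed on the intended target. Extracellular E79A has that difficulty: it abolishes the shift but displaces the drug-free curve, so it may disrupt gating rather than binding. Testing effects individually across voltage points instead towards the pore, because the shift fades as block weakens at positive voltage, while slowed desensitization remains.

For that objection to apply here, my construct would have to displace the baseline too. Its midpoint is normal, so a screen would only find what I already have.

I'll make the direct comparison: start at pH 8, condition for 20 seconds with or without drug, test at pH 6, and fit with free slopes. A much smaller shift will support a pore contribution.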